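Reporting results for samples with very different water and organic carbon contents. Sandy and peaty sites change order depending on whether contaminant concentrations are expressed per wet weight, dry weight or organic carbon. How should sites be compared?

Use dry weight as the main basis for reporting, and add organic carbon normalization when comparing hydrophobic organic contaminants. The changing order is expected, because each basis answers a different question. For example, sand with 10 µg/kg dry weight and 0.5% carbon holds 2,000 µg/kg carbon, while peat with 100 µg/kg and 25% carbon holds only 400. The peat contains more per kilogram, but the sand probably has the higher porewater concentration.

Choose the basis from the question before looking at the rankings:

1. For how contaminated the solids are, use dry weight. For compliance, use whatever basis the guideline specifies.
2. For likely bioavailability of PCBs, PAHs and other nonpolar compounds, divide the dry weight concentration by the organic carbon fraction. This becomes unreliable below about 0.2% carbon, and can overstate availability where soot or char is abundant.
3. For metals, compare against aluminium, lithium or the fine fraction, since carbon alone is usually a poor normalizer. Don't apply it automatically to polar or ionic organics either.
4. For the amount stored at a site, multiply the dry weight concentration by dry bulk density and layer thickness. This matters for peat, which has very little solid per unit volume.
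5. Reserve wet weight for questions about the material as handled or eaten, since it largely reflects water content.

For the statistical comparison, plot log dry weight concentration against log organic carbon, marking sandy and peaty sites separately. Simple normalization assumes a slope near one. If it isn't, use carbon as a covariate, and if the two groups barely overlap in carbon, compare within each group, because site type and carbon can't be separated.

Report moisture and measured organic carbon for every sample so readers can convert, show both rankings, and avoid ranking normalized non-detects. If a decision depends on which site gives greater exposure, measure freely dissolved concentrations with passive samplers.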